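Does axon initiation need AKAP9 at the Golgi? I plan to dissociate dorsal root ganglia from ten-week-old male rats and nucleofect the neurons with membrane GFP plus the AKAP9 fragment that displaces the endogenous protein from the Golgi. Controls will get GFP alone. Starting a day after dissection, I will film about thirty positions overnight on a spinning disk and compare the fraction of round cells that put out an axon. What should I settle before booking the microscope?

Change the perturbation. That fragment reduces long-term viability in cultured adult rat DRG neurons, enough to cost you an overnight recording, and a dying round cell is easily scored as one that failed to initiate. Save it for short readouts in healthy cells and start your movies with CRISPR knockout.

1. Nucleofect freshly dissociated cells with a BFP-marked Cas9 construct targeting AKAP9 and membrane GFP, using 0.5–1 µg of each and at most 2 µg in total.
2. Prepare a non-targeting guide control with equal DNA, since the plasmid itself could impair growth.
3. Stain sister coverslips for AKAP9 and GM130 at 48 hours. Axons normally start at 24–30 hours, when depletion is not established, so stain then too if you will interpret early failures.
4. Film every 10–20 minutes with 20–50 ms exposures, for 10–24 hours per recording. Stagger the windows, for example at 24–40 and 48–64 hours after injury.
5. Score initiation blind among living, initially axonless neurons, and count deaths separately. Expect most neurons without the Cas9 construct, but few with the targeting construct, to initiate.
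6. Follow the same marked neurons in both guide groups from 24 hours until a day past your endpoint to compare survival.
7. Confirm any defect with an independent guide.

Is this sure to work? No. Knockout is workable for imaging as late as 64 hours, but it has not been shown to give better survival. Accumulation of the fragment at the Golgi is one untested explanation for the harm. Losing Golgi AKAP9 might instead be harmful in itself, in which case knockout might only delay death. Your survival check shows whether and when cells die, but cannot tell you why, because knockout may remove AKAP9 more slowly and less completely.

Book the microscope for knockout, and claim an initiation defect only if Golgi AKAP9 falls, controls grow axons and survival matches between groups.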